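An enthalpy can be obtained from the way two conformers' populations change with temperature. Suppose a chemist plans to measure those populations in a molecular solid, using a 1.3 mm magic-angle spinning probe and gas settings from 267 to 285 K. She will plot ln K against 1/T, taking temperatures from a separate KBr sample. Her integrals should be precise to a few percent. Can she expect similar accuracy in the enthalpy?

The temperature scale could contribute a much larger error. Over a narrow interval, the fitted enthalpy varies inversely with the assigned span. In a 1.3 mm probe at 700 MHz, near these settings, KBr's ⁷⁹Br T1 and shift can give temperatures about 10 K apart. The T1 span can be half again as large despite matching the set points, making its enthalpy roughly a third smaller.

Because laboratories obtain differing results, she must examine her own probe. After anchoring the shift at a known temperature independently of T1, she should measure both in succession at three equilibrated settings, at slow and working speeds, and repeat the first for drift. If absolute temperatures and spans each agree adequately, her usual calibration stands.

A discrepancy calls for rechecking references and fits, followed by neat methanol with the same probe, settings, speed and flow. Its hydroxyl–methyl separation Δ, in ppm, gives T = 409.0 − 36.54Δ − 21.85Δ² in kelvin. She should provisionally adopt the span methanol supports and state the discrepancy. Where no two methods agree, she should calculate the enthalpy on every scale and report the range.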